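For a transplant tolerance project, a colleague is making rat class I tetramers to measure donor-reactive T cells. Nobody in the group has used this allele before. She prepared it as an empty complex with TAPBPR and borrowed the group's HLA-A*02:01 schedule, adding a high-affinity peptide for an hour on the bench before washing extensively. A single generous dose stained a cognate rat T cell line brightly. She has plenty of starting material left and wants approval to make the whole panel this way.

**Review:** Borrowing a working schedule and testing one generous dose is the customary approach, but a saturating stain can look bright even when loading is incomplete. Release of TAPBPR depends on the allele. HLA-A*02:01 can shed it within an hour, whereas mouse H-2Dd retains it at that point despite high-affinity peptide, and then needs roughly two to three times more tetramer for half-maximal staining. Extensive washing offers no assurance, because only freed chaperone passes through the filter. Whatever stays behind could also promote peptide swapping in a mixed panel.

We do not know which behaviour this rat molecule shows, and even the H-2Dd estimate comes from one peptide. She should begin with the long incubation and find out.

1. Verify that the empty rat molecule really binds TAPBPR, for example by size-exclusion chromatography.
2. Make overnight loading at 4 °C the default, with peptide in tenfold molar excess over class I monomer. Carry a sample without peptide through every step. She should not presume that heating or adding more peptide saves time.
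3. Cap vacant streptavidin sites using tenfold molar biotin for one hour at room temperature.
4. Exchange each specificity individually through approximately 1,000 volumes of PBS in a 100 kDa concentrator.
5. Examine what is retained by SDS-PAGE. Heavy chain, β2-microglobulin, streptavidin and any fluorescent protein belong there. TAPBPR, at about 45–50 kDa, should appear only in the sample without peptide. If it appears elsewhere, she should lengthen the incubation and test peptide binding before repeating the wash.
6. Stain the cognate line over a range of concentrations, with a refolded tetramer as the benchmark and an irrelevant peptide as the negative control.
7. If speed matters, wash and examine aliquots after one hour, four hours and overnight. Adopt a shorter time only if the chaperone band is completely lost by then.

The panel can go ahead on those terms. Only chaperone-free preparations should be mixed, and they can be kept for up to three weeks at 4 °C.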